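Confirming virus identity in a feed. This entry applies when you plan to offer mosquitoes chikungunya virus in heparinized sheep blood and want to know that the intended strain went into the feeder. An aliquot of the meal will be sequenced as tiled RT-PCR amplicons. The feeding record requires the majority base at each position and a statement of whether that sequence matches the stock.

Only the majority base goes into this record. Batches of chikungunya in sheep blood can give excess low-frequency G>U calls, which raise variant counts and nucleotide diversity. When a meal serves as a diversity baseline, we therefore compare all twelve substitution types across meals and the mosquito samples run with them. Rare calls cannot displace a clear majority base, so an identity check needs only the ordinary procedure.

1. Trim primers and poor-quality bases, because primer sequence can mask a real difference in the template.
2. Align the reads to the stock reference and inspect coverage, since a failed amplicon leaves its region unconfirmed.
3. Call the majority base at each adequately covered position. Mark the others as unknown so that gaps are not mistaken for matches.
4. Compare the result with the stock sequence, and inspect the reads at any mismatch to exclude an alignment error.
5. If the sequences agree, record the strain as confirmed and accept the meal without further analysis.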